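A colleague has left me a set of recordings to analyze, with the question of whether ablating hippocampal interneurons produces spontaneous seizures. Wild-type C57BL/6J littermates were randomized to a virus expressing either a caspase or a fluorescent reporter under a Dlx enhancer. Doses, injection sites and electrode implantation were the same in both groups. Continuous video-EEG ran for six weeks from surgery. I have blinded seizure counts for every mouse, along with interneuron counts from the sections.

Before comparing groups, I want to know whether anything besides treatment distinguishes them. That becomes a problem when targeting relies on a knock-in driver and the controls are noncarriers. Vgat-FlpO heterozygotes, for instance, can seize after injection and implantation without ablation, at least in some colonies, so they need unablated carrier controls and an EEG baseline.

These mice are all wild type, and the targeting comes from an enhancer in the virus. There is no driver allele to differ between groups. Allocation was random, and the reporter mice already account for surgery, viral exposure and strain background. The planned comparison is sound.

I will divide each mouse's seizure count by its recorded days and compare caspase with reporter animals, treating the mouse as the unit and giving the difference with a confidence interval. I will also plot weekly rates and confirm cell loss from the sections. If the caspase group shows a clear excess of recurrent seizures, I will attribute it to the ablation treatment. No additional cohort is needed.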